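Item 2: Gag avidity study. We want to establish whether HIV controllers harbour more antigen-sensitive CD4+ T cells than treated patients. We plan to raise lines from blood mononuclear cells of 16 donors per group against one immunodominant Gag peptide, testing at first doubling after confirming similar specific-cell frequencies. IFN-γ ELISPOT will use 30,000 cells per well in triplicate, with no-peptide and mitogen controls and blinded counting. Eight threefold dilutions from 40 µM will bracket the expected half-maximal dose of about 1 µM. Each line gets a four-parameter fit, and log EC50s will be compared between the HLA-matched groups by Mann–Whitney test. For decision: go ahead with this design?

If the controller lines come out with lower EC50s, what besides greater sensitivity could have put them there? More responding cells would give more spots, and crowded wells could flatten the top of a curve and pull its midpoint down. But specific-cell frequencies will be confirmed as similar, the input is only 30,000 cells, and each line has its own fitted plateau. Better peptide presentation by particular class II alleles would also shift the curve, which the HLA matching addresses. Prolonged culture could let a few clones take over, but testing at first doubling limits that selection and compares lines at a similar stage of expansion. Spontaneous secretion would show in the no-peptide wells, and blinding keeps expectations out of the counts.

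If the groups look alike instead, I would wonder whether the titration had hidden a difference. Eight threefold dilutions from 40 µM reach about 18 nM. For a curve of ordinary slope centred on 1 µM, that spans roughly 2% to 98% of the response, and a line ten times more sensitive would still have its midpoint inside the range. That covers a line whose cells all become more sensitive together. What if only a few of its clones differ? These cultures are polyclonal, so I can imagine one responder in ten having a midpoint of 1 nM while the others stay at 1 µM. With unit slopes, the combined curve reaches half maximum at 0.8 µM, a change easily lost among donors. Yet the dose giving 5% of maximum drops from about 50 nM to about 1 nM.

Our series would never follow that response down. The sensitive cells would be nearly saturated in every peptide well, looking to the fit like a slightly raised floor. I do not know that controllers carry such cells, but we risk calling the groups alike when they differ in just the way we care about.

I would not go ahead as written. I would extend the series with 6, 1, 0.1 and 0.01 nM and make the lowest dose reliably above the no-peptide wells the primary comparison, defining positivity in advance. Larger responses stay detectable longer, so I would also confirm that any tail persists when expressed as a fraction of maximum.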